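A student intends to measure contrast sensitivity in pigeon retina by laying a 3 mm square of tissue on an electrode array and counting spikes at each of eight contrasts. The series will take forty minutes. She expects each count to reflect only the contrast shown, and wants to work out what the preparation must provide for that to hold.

Start by cutting a rounded, fold-free piece, then move it by spoon and trim off forceps damage. The reasoning runs as follows.

Spike counts reflect both contrast and the tissue's condition. In chick retina, corners tend to start spreading depression. Dividing 3 mm by a few millimetres per minute gives roughly a minute, so one corner can depress counts everywhere, mimicking poor sensitivity.

Two steps are assumed: that pigeon is similarly fragile, and that rounding helps, which is unproven on its own. She should adopt this workable preparation and verify stable flash responses in pigeon before running the series.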